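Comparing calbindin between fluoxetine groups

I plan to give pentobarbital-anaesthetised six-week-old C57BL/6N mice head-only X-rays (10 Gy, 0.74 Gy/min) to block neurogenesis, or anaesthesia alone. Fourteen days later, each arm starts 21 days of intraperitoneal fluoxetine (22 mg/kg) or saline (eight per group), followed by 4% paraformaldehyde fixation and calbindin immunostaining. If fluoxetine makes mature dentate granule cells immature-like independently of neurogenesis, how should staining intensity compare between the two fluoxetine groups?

The signal originates in calbindin made by mature granule cells. Newborn neurons express little during their first few weeks, so staining could fall either because existing cells lose the protein or because immature cells make up more of the layer. Irradiation largely removes the second route while sparing the postmitotic cells, most of which are already present at six weeks.

The first concern is what irradiation leaves behind or removes from the measured population. Young neurons that survive exposure are at least five weeks old at fixation and should mostly have acquired calbindin. The cells missing are those that would have been born during those five weeks, roughly a few percent to a tenth of the layer. Their absence could leave irradiated tissue slightly brighter on average, but a large difference would require new cells to replace a substantial share of the old ones, which three weeks of fluoxetine is unlikely to achieve.

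The next concern is whether radiation or the resulting inflammation changes calbindin in the surviving cells. To mimic or obscure the drug response, it would have to depress expression across much of the layer five weeks later. Mature granule cells are comparatively resistant to 10 Gy, making this unlikely, and the irradiated saline group would reveal it. Pentobarbital is shared by both arms and clears long before treatment.

Finally, paraformaldehyde crosslinks the soluble protein in place, and antibody binding converts it into intensity. Some protein or epitope may be lost, but matched processing gives no reason for that loss to differ between arms.

Under the hypothesis, the two fluoxetine groups should therefore show similarly weak calbindin staining, each reduced by about the same amount relative to its own saline control. Provided that doublecortin or a similar marker confirms the block, this would support loss of a mature marker from existing neurons independently of neurogenesis. Dependence on neurogenesis would instead leave the irradiated fluoxetine group near its saline level.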